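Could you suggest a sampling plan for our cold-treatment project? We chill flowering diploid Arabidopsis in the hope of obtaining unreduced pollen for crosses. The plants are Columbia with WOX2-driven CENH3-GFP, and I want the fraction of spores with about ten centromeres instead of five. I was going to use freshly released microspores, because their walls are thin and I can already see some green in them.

Young Arabidopsis spores, like meiocytes and tetrads, typically contain an autofluorescent green dot that resembles a centromere and vanishes only at the mid-uninucleate stage. That is probably your green, since WOX2 labeling has not begun. Let the chilled buds develop until their spores are late uninucleate, when they are large and vacuolate and the reporter marks one decondensed nucleus. Take z-stacks through that nucleus and count, rejecting cells with doublets. Not every lab finds the same, so confirm the window by imaging successive buds from your line and a nontransgenic plant with matching settings.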